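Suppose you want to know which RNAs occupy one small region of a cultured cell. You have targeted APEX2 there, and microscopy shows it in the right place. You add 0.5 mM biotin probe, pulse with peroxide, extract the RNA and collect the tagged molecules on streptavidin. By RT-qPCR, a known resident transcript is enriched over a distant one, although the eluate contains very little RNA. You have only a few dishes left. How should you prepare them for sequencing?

Label them with 5 mM biotin-aniline. The figure of 0.5 mM was inherited from protein work, and at that dose you leave much of the recoverable RNA untagged. No amount of library amplification brings those molecules back.

Notice that I specified the probe as well as the dose. Ten times more biotin-phenol also raises recovery, but it brings in substantially more RNA from the wrong places. Biotin-aniline keeps its spatial selectivity, perhaps because its radicals are quenched sooner.

Give the cells 30 minutes in the probe at 37°C, then 10 seconds in 1 mM hydrogen peroxide. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, and extract at once. Cells tolerate the concentrated probe well, although the full reaction is toxic.

This advice rests on HEK293T cells, and nobody has shown that 5 mM is the optimum. So first run biotin-aniline at both doses, and divide the recovery of your resident transcript by that of your distant one. If yield climbs and that ratio holds, sequence at 5 mM.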